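A fluorescent tag is snipped from its carrier when yeast digest their own internal membranes, and the freed tag serves to measure this recycling. The chemical DTT stimulates recycling but probably hinders the snipping, so a strong response can look weak.

Likewise, dormant malaria parasites register as killed only after they vanish from liver cells. Drug doses that harm those cells can leave counts high, possibly by stalling removal. Each assay needs a final step that the treatment may obstruct.

**Exercise**

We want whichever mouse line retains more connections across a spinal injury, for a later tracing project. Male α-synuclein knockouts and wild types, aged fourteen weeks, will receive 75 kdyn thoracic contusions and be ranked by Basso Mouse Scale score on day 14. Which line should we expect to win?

**Solution**

This ranking also relies on a final step open to interference, which could hide the better candidate. Connections are the recycling or killing, and dopamine-assisted stepping is the snipping or removal. Expect wild types to win. Knockouts can end up about two points lower despite more spared axons and normal activity, probably because dopamine drive is inadequate. We could reject the line we want.

Score both lines, give the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally), and have the same blinded raters rescore after 15 minutes. Improvement restricted to knockouts, with movement time unchanged, would point to circuits that are present but underused. Confirm the choice of line with axon counts.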